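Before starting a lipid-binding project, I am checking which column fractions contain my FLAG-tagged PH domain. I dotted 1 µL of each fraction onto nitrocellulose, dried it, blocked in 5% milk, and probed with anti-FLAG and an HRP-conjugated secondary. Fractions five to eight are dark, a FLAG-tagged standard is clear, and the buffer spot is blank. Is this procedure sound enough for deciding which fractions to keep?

Yes, it is. Blocking first becomes a concern when lipids are dried onto a membrane and a protein must find them. Their head groups are tiny, and blocker that gets there earlier may hide them, although that explanation is unproven. In that assay, you would immerse the dry membrane in fresh blocking buffer with the test protein already mixed in.

What you dotted was the protein itself, and your probe is an antibody against its tag. Nothing in this measurement requires access to a lipid, whatever the domain does in cells. Blocking first is standard for a protein dot blot, and your standard and buffer spot show that detection is behaving properly.

Keep the same sequence of drying, blocking, primary antibody, washes, secondary antibody, washes and imaging. Treat fractions five to eight as the ones containing most of your tagged material. Because a dot cannot distinguish intact protein from tagged fragments or reveal contaminants, run those fractions on a stained gel, then pool the clean ones and continue with the purification.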